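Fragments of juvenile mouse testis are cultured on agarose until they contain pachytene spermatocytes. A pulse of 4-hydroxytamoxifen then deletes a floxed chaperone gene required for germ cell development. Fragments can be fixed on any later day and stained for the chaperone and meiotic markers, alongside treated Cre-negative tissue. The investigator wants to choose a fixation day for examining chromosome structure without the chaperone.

Let D and E be the protein-negative and protein-positive pachytene cells per tubule. The total is N = D + E, and the negative fraction is f = D/N.

Degradation needs no division, so D can rise within days. If deficient cells then die without replacement, D shrinks while escapers sustain E. Hence f peaks and falls, and a long culture mainly samples escapers.

Therefore, measure the usable yield, N × f, every two days from washout. Fix at the first time when f comfortably exceeds one half and N remains near its control value.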